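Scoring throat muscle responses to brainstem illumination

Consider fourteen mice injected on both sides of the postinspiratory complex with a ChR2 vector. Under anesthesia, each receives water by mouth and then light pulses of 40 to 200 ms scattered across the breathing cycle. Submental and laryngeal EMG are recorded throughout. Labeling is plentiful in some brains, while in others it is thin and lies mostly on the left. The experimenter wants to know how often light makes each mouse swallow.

Most people would first count every trial with bursts on both channels, assuming that poor expression just silences the submental muscles. Yet thin, lopsided expression can activate both groups in the wrong order. Counting these events inflates swallow probability, and filing them under laryngeal activation conceals the abnormality.

For each trial, subtract the submental peak time from the laryngeal peak time, using water swallows as the reference. Note whether activity outlasts short pulses. Then regress burst duration on pulse duration for each mouse and response pattern, and assign four categories.

1. A swallow has a positive lag, outlasts short pulses, and has a slope near zero.
2. An atypical mixed response has two clear bursts and a negative lag, stays within the pulse, and has a positive slope.
3. Laryngeal activation follows the pulse but is mainly laryngeal.
4. No response leaves both channels at baseline.

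Flag doubtful trials and report atypical mice separately. The link to expression rests on limited evidence, so check it against blinded cell counts from each side.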